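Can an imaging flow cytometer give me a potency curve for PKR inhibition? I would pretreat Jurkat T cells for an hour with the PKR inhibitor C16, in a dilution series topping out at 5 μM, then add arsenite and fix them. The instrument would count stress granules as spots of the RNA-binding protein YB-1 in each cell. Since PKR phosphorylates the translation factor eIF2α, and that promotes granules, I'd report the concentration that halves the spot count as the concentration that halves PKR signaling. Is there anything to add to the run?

Your curve uses spots as a stand-in for phosphorylation, and C16 can separate the two. In rat kidney NRK-52E cells, your top dose blocks arsenite-induced granules while eIF2α phosphorylation stays as high as without the drug. It also shifts two nuclear RNA-binding proteins, HuR and TIA-1, to the cytoplasm. That isn't established for Jurkat cells or lower concentrations, but if it carries over, you could fit an excellent curve to something other than PKR signaling.

1. Prepare vehicle alone and arsenite plus vehicle. At each C16 concentration, prepare drug alone and drug plus arsenite. Use your intended timing, keeping the drug present during stress.

2. Split every tube before fixation and lyse one portion. Blot for phosphorylated and total eIF2α, and take their ratio. This addition matters most, because collecting more events cannot tell you whether the signal fell.

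3. Stain the other portion for YB-1, HuR and DNA. Check that arsenite alone gives clear spots.

4. Make nuclear and cytoplasmic masks, and divide mean nuclear HuR intensity by mean cytoplasmic intensity. A value below the matching drug-free tube indicates relocation. Jurkat cells have little cytoplasm, so inspect the masks by eye.

5. Plot spots, phosphorylation and the HuR ratio against concentration.

Where spots form normally, interpret them with your usual controls and record any HuR movement as a side effect. Where spots disappear but phosphorylation holds, you cannot attribute the loss to reduced eIF2α signaling, even if HuR stays put. The first things to try then are lower concentrations that still inhibit PKR, or genetic depletion of PKR, though neither is a proven way around the problem.

Where spots and phosphorylation fall together, test whether PKR depletion reproduces both changes. Label your midpoint as potency for granule suppression, and attach PKR's name only once the blot and the genetics agree.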